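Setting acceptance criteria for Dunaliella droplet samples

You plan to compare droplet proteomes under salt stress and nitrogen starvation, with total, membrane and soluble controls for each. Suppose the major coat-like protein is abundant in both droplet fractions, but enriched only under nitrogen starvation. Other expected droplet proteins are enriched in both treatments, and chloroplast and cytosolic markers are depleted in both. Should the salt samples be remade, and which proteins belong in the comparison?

The usual approach is to grade purity by the coat protein and retain only enriched proteins, but this can reject both a usable preparation and a real droplet protein. The major droplet protein of Lobosphaera incisa is abundant and unenriched, yet its fusion localizes to droplets in tobacco pollen tubes. If contaminants diluted your protein in the droplet fraction while shed protein or leftover droplets reached the controls, its ratio could flatten without any relocation in the cell.

Check each treatment using the other markers. Repeat an isolation when nothing separates. Here both treatments show separation, so take no cutoff from the coat protein.

Among proteins with at least two peptides in a treatment and detection in all its droplet replicates, admit the top 10% by length-normalized counts alongside the enriched candidates. Abundance qualifies them for imaging, which must decide their location.

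Keep the salt samples and carry the coat-like protein forward in both treatments. Image its fusion against a neutral lipid stain in Dunaliella under each stress before calling it specific to starvation droplets.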